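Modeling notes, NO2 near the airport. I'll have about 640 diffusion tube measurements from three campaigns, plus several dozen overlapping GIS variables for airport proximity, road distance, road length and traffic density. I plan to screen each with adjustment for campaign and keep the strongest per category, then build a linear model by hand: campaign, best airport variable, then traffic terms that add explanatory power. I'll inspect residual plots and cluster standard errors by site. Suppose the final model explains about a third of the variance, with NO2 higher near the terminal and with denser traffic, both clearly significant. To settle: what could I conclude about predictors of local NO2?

The first thing to weigh is whether entering the airport variable first could have manufactured the result. Order affects how sequential sums of squares are shared out, but the coefficients and their tests in the final model are the same whichever term went in first. If terminal proximity were merely standing in for the traffic I measured, it should fade once traffic density was included. Here each remains clearly significant with the other present.

Order could still affect which variables I keep. However, overlapping candidates mostly describe the same few features, so another route would probably swap one traffic buffer or distance measure for a close relative and tell the same story. Picking the strongest makes the estimates and p-values somewhat optimistic, which would matter for a borderline term, but is unlikely to create two clear, physically sensible gradients in about 640 measurements. Campaign adjustment handles shifts in background, and clustering allows for repeated sites.

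Explaining a third of the variance is reasonable for tube measurements and simple spatial proxies, though that figure includes the campaign contribution.

Provided the residual plots look sound, I can conclude that proximity to the terminal and traffic density each independently predict higher local NO2, with much of the variation still unexplained. I will report both effects in ppb over realistic contrasts, with confidence intervals, and describe the terminal term as reflecting airport-related activity as a whole, including aircraft, ground equipment and passenger vehicles.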